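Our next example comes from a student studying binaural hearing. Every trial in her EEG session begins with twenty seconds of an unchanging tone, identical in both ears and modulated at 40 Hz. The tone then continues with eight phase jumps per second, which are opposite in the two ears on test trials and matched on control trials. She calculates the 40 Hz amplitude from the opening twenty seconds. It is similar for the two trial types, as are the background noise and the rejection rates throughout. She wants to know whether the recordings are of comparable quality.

Before answering, ask what the brain was responding to during the stretch she analyzed. While interaural phase is switching regularly, the EEG contains a response at the switch rate and at its multiples. Five times eight is forty, so during that portion a harmonic could add to the envelope response and make equally good recordings look different. People who take their quality measure during switching are therefore safer modulating near 80 Hz, where the harmonics have largely faded.

But look at her analysis window. It closes before the first jump. Up to that moment, both trial types present the same sound, and no switching response exists. Her 40 Hz amplitude means just what she thinks it means.

So she carries on in the ordinary way. She drops the onset transient, divides the rest of the opening segment into one-second epochs, and averages their Fourier coefficients before taking the magnitude. She compares trial types within each listener. With similar amplitudes, similar noise and similar rejection rates, she can reasonably treat the recordings as comparable and turn to her binaural question.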